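Machinery can be visibly in place while the job goes undone, so scoring the machinery overstates the result. Today's reading on fruit flies shows this well. Their sperm develop joined together, and moving actin cones package them individually. In a mutant, the cones can look and move normally while many bundles stay unpackaged. To find out, one has to inspect the finished bundles by electron microscopy.

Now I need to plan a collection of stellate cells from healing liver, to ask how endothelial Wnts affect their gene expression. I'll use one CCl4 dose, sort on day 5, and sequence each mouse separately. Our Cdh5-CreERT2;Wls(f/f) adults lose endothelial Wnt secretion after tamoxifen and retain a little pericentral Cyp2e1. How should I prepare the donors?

I too could be trusting machinery without seeing its product. Cyp2e1 activates CCl4, so it is my cone, and dead hepatocytes are my finished bundles. If none die, I'd sequence resting stellate cells and wrongly decide that their wound response needs Wnts.

Deleting endothelial Wls before dosing can indeed prevent detectable injury, even with Cyp2e1 present. I couldn't have deduced that from the band, since other zonation mutants suffer reduced or full injury, and each needs measuring. Unlike the fly workers, I must also make sure the event happens. I'll give CCl4 on day 0, then three daily tamoxifen doses, to mutants and Cre-only controls, adding both genotypes without CCl4. Sequencing will wait until day 2 ALT/AST and histology confirm comparable damage.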